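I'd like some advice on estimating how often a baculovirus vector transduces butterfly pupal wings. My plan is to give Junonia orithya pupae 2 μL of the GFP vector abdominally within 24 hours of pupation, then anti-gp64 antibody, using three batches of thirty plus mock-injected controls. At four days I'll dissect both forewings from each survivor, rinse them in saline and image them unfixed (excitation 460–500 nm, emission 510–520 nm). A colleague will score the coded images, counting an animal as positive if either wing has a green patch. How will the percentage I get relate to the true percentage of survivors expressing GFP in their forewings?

The first thing I'd consider is whether a green patch has to be GFP. Insect cuticle, some pigments and damaged tissue can fluoresce under blue light, and your scoring rule lets one false patch on either wing make an animal positive. To distort the percentage much, though, such patches would have to be both common and bright enough to resemble expression. You are dissecting the wings away from the pupal case, rinsing them, avoiding fixative and collecting a narrow band around the GFP emission peak. Injecting the abdomen also keeps the needle wound away from the wings. The remaining background should be mostly faint and diffuse, and your coded mock wings will show whether it fools the scorer. Infection could cause damage that the mocks lack, but it would have to produce convincing patches in animals with no GFP in either forewing, which seems unlikely to be frequent.

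The opposite risk is missing real expression because it is faint or hidden by pigment. Pupal wings are thin, heavy pigmentation comes late in development, and four days gives GFP ample time to accumulate and mature. You might miss a few isolated dim cells, but an animal needs only one visible patch to count, so I'd expect a small loss. The antibody may limit viral spread, but that changes how many animals truly express GFP, without making your count of them inaccurate.

Your percentage should therefore be a good estimate of the true percentage of survivors expressing GFP in their forewings at day four, with at most a slight undercount of very weak expression. I'd go ahead as planned, using the same exposure for treated and mock wings, and report survival alongside it, since the figure applies to survivors under this dose and antibody regimen.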